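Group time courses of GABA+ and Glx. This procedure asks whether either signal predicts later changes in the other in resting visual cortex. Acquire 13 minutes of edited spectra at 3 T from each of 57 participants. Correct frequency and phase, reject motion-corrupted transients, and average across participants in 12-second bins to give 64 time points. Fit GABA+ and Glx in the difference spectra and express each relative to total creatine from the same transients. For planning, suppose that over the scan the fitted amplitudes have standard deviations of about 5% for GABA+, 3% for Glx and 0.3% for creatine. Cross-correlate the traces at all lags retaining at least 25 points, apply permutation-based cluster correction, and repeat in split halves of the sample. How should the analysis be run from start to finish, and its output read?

Both traces share a denominator, so creatine fluctuations could make them correlate by themselves. The induced correlation is roughly the creatine variance divided by the product of the two signals' standard deviations, or 0.3²/(5 × 3), which is about 0.006. Sampling noise with 25 to 64 points is roughly 0.13 to 0.2, so this contribution is negligible and the creatine ratios can be used as planned.

After alignment and rejection, form balanced ON and OFF averages for each bin, subtract, fit and normalize. Remove slow linear trends so that the correlations describe fluctuations. Calculate correlations out to 39 bins in each direction, or 7.8 minutes, stating beforehand which sign of lag means that GABA+ leads. Group adjacent lags exceeding a preset threshold into clusters. Compare their summed statistics with the largest cluster from each of several thousand permutations, using block shuffles that preserve autocorrelation. Then rebuild the traces and repeat the analysis in each half of the sample, expecting noisier estimates.

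A corrected cluster that recurs with the same sign and similar lag in both halves means that the leading signal predicts the other at that delay in the group average. A negative cluster with GABA+ leading, for example, means that higher GABA+ precedes lower Glx. If no cluster survives, no lagged relationship was detected. Report the direction, delay and strength as evidence of prediction, which does not by itself imply causation.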